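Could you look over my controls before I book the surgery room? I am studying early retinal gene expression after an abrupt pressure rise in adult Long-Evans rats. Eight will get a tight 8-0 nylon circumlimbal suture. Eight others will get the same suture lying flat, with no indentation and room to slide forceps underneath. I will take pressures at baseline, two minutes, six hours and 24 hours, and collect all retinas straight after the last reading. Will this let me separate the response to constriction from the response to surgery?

Your retinas come out at 24 hours, and that makes the flat sham suitable. Flat loops cause trouble when they stay on for weeks, because they appear to tighten and can make control eyes hypertensive by weeks three to five. Experiments of that length need very loose shams with visible gaps, checked by weekly tonometry. Yours ends long before that rise develops, so go ahead as designed.

Randomize the rats, and give both groups five or six subconjunctival anchors, 1.5 mm behind the limbus, and the same knot. Lay the sham thread flat without constriction. In the other group, tighten until forceps no longer pass easily. At two minutes, expect roughly 45 mmHg in tight eyes and values near baseline in shams. Decide beforehand what readings will count as a failed operation, and report any animals excluded.

Match anesthesia, handling and postoperative drops, and alternate the groups through the day so that collection times are balanced. Then compare expression between groups, with the animal as the unit. You do not need a long pilot or a looser loop.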